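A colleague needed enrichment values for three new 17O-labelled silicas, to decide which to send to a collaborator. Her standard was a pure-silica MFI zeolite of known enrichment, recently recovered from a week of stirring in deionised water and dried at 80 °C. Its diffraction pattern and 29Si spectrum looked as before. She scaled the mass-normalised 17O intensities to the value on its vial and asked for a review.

The standard spent a week in water, so its stated enrichment is unreliable. Even hydrophobic zeolites without detectable silanols exchange oxygen with liquid water at room temperature, roughly 10–50% in a stirred week, while diffraction and 29Si NMR may barely change. If this MFI lost about a third of its label, all three values are about 1.5 times too high. That estimate rests on limited uptake data, so she should recalibrate the dried standard against one never wetted, using mass-normalised, short-flip-angle 17O MAS intensities, and recalculate before sending anything.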